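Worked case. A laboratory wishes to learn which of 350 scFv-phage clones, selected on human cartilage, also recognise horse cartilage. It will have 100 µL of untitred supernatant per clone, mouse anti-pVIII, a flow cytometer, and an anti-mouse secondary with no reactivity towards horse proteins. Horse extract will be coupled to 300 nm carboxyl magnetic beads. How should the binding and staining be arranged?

Direct staining of the new species' extract by the secondary is an obvious fear, which the choice of reagent removes. The harder problem is that samples of widely differing concentration must share a baseline. Nonspecific retention increases with the quantity offered, and a detector aimed at the carrier registers it along with true binding.

The carrier here is the phage coat. If beads are washed and then stained, a human-specific clone that happens to grow well may light up and be wrongly listed as cross-reactive.

The useful measure is to stain before washing, which can give a lower background that varies little with titre. Free phage probably compete away the antibody excess, and sufficient signal survives to identify binders. Since the evidence is limited, first compare early and late washing on scFv-free phage from 10^8 to 10^10/mL, with a known binder if one exists.

If the late wash proves steadier, incubate each supernatant overnight at 4°C with 40 µL of beads carrying about 200 ng of protein. With no spin or buffer change, add anti-pVIII at 1 µg/mL and shake for one hour at room temperature. Then centrifuge at 8,000 × g for ten minutes, wash once in PBS, and apply secondary at about 4 µg/mL.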